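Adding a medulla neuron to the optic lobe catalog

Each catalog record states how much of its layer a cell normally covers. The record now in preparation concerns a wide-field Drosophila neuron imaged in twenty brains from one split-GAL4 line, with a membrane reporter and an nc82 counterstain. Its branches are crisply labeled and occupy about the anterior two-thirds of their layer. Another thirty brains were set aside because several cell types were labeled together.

1. Divide each arbor's width by its layer's width and map the edges against nc82. Variable edges unrelated to landmarks are suspicious, although steady ones prove nothing.
2. Retrieve the thirty crowded brains and compare their known types with those types in other lines. A driver can apparently shorten the arbors it labels, and several types shortened only here would point to that.
3. Obtain an independent view, which is the deciding step. Use a driver sharing neither hemidriver with the same reporter and protocol, or electron microscopy from another genotype. More crisp images from the original line would merely repeat any growth defect.
4. Recognize the cell by its soma, tract and other arbors, because width is the feature in dispute.
5. Record partial coverage if it is reproduced, and full coverage if the independent cell spans the layer. Without confirmation, write "twenty brains, one line, possibly underestimated" and have modelers try both extents.

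Support for this effect is narrow and its frequency is unknown, so never enlarge an arbor on suspicion alone.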